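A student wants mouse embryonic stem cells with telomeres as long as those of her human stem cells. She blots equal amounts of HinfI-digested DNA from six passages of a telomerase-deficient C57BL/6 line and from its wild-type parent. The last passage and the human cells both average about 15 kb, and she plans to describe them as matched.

**Are the telomeres matched?**
No. Around 10 kb of each average mouse fragment is subtelomere, leaving perhaps 5 kb of repeats. The human fragments include only a few nontelomeric kilobases.

**How can her blot reveal the mouse excess?**
She should regress mean fragment length on total telomeric signal across the equally loaded mouse lanes. Signal scales with repeats, so the length remaining at zero signal estimates the subtelomere.

**What should she report?**
She should subtract that intercept and compare the result with separately corrected human lengths. Merely adding a caveat would leave a roughly threefold overestimate.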